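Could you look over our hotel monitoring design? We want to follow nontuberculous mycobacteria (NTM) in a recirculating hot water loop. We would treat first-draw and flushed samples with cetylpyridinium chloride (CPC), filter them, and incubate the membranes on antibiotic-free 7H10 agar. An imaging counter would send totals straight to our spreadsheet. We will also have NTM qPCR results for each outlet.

Your imager will score every colony as NTM, on agar where other CPC survivors can grow. In one chloraminated city supply, using CPC and antibiotic-free 7H11, fewer than one in ten first-draw isolates from the highest-count cold taps are confirmed by MALDI-TOF mass spectrometry. Its low-count buildings give mostly NTM. That pattern isn't established for hot water or your medium, but it would exaggerate confirmed NTM at your apparently worst outlets. Agreement with qPCR won't protect you, since those cold taps also carry the most NTM DNA.

After imaging, acid-fast stain roughly 20 random colonies from each flush stage, including a known NTM control. Keep the totals if nearly all stain and a few identify as NTM.

Failing that, randomly select at least 10% of each sample's colonies for MALDI-TOF, using bead extraction, a mycobacterial library and a Bruker Biotyper cutoff of 1.6. Stain anything unmatched, sequencing hsp65 or rpoB if it is acid-fast. Multiply each total by that sample's NTM isolates divided by isolates analyzed.

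A small product cannot clear an outlet, because it covers only recovered, identifiable NTM. Give the spreadsheet columns for raw counts, adjusted counts, unidentified picks and failed regrowth.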